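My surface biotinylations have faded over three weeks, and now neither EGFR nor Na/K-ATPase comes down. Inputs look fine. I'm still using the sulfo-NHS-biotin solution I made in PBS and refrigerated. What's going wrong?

Your biotin solution has almost certainly hydrolyzed. The sulfo-NHS ester has a half-life of hours in PBS, even in the cold, so after three weeks essentially nothing is left to react with protein. That fits two unrelated surface proteins disappearing while the inputs stay normal.

For the next run:

1. Discard the solution and let the powder reach room temperature before opening, so moisture doesn't condense inside.
2. Wash the cells three times in ice-cold PBS with calcium and magnesium, at pH 7.4 to 8. Leftover medium, Tris or glycine will consume the reagent.
3. Only then dissolve the powder at 0.5 mg/mL in the same buffer. Add it immediately and label for 30 minutes on ice.
4. Quench twice for five minutes with 100 mM glycine in PBS, then lyse and pull down as usual.

Try this on a spare dish before committing real samples. To confirm the cause, run about 10 µg of that lysate beside an input from a failed experiment and probe with streptavidin-HRP. Block with BSA, since milk contains biotin. Fresh reagent should give a strong smear, while the failed sample should show only a few endogenous biotinylated bands, mainly around 75 and 130 kDa.

If there's still no smear, the powder has probably taken up moisture too, so open a new vial. If you get a smear but nothing comes down, the problem is capture. Try fresh beads, and wash the cells thoroughly before lysis so free biotin doesn't compete.

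From now on, store the powder desiccated at -20°C, or buy single-use vials if weighing small amounts is a nuisance. If you need a stock, single-use aliquots in anhydrous DMSO generally keep for several weeks frozen and dry.

I'd also repeat any quantitative comparisons made with the stored solution, including the early ones that still gave bands, because labeling efficiency was falling from one run to the next.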